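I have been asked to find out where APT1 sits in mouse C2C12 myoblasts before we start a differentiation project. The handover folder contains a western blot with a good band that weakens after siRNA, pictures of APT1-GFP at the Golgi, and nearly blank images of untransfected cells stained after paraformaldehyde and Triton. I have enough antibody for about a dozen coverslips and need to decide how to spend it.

The blot tells me the protein is present and the antibody recognizes it unfolded. I therefore suspect a hidden epitope, which saponin is unlikely to expose. I also cannot optimize toward the GFP pictures. That tag is about as large as APT1 and appears to drive the Golgi and plasma membrane pattern, whereas endogenous APT1 in human cells looks mainly mitochondrial.

I will fix in 3% paraformaldehyde for 20 minutes at 37°C and quench with ammonium chloride. Half my coverslips will get Triton. The others will get antigen retrieval instead: 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA at pH 9.0, then 5 minutes submerged at 95°C. After cooling and at least three PBS washes, I will block overnight in 0.5% BSA and stain.

Other labs report mixed outcomes, and I cannot assume this transfers to mouse cells. Both treatments therefore need siRNA controls, and I will keep whichever gives a signal that depletion removes. I must also check that the myoblasts stay attached and TOM20 still stains.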